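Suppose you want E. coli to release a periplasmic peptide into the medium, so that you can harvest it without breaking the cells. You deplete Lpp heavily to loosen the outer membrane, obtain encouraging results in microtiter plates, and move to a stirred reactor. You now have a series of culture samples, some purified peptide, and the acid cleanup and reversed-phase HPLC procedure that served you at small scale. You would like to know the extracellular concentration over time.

Make Tricine SDS-PAGE your primary assay. Heat untreated, cell-free supernatant in SDS sample buffer, run dilutions alongside purified standards, and read the intact Coomassie band within their linear range. Band micrograms over microliters of original supernatant equals grams per liter. Why bother? Under these reactor conditions, acid treatment followed by HPLC can overlook almost all your product, probably because it sits inside outer membrane vesicles, which detergent dissolves. Working plate assays and clear peaks from spiked free peptide cannot exclude this. Return to HPLC only when both methods agree on actual reactor samples throughout the run.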